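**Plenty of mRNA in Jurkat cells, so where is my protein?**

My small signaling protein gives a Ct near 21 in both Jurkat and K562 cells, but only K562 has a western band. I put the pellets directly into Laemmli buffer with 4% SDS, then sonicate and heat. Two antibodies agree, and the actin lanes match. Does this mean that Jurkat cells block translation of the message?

**Accepted answer**

You cannot tell yet, because both antibodies see only what your buffer recovered. Laemmli buffer can underreport a protein even at 4% SDS, enough for a low expresser to look negative. Matching actin does not rule that out.

Try the same buffer with **300 mM NaCl** (60 µL of 5 M stock per mL, in place of water). Split washed cells from each line equally between plain and salted buffer, at around 50 µL per million cells. Process them identically and load the same cell equivalents on one gel. Compare complete, unsaturated bands relative to actin.

Watch for a faint Jurkat band and a stronger K562 band. RGC-32 can behave this way, though one protein is thin grounds for predicting yours. If the effect is repeatable and knockdown reduces the band, Jurkat cells do make some protein. Use salt from then on, including in any cycloheximide or proteasome experiments to explain a remaining gap. If salt does nothing, stay with plain buffer and say only that you could not detect the protein under these conditions.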